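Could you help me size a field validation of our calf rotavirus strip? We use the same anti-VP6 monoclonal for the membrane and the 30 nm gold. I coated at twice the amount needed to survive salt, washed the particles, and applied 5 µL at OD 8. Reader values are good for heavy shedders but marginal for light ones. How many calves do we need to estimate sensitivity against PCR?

Optimize the gold dose before counting calves, since sample size depends on expected sensitivity. Even washed detector may cover the VP6 sites your identical capture antibody needs, hiding light shedders.

Keeping 5 µL, cross 0.5, 1, 1.5 and 2 times the minimum stabilizing loading with OD 0.5, 1, 2, 4, 6 and 8. Run weak fecal positives and blanks in duplicate. Check the whole range, because labs disagree: some strips favor OD 0.5, others 4–6. Lock the strongest stable formulation with clean blanks, then size the validation from its pilot sensitivity.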